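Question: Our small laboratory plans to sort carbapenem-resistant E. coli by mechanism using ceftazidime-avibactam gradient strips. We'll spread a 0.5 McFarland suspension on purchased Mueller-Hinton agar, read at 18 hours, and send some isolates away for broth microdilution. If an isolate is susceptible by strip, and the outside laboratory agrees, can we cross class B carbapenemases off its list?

Best answer: Your scheme assumes that the plate provides everything the enzyme needs to reveal itself. Wherever an activity depends on an ingredient that nobody is checking, a negative can mean either that the enzyme is missing or that it is poorly supplied.

Class B enzymes depend on zinc. Some active producers test susceptible in standard liquid media, apparently for want of it, and routine quality control doesn't reveal this. Whether your agar does the same is only a suspicion, but the outside laboratory's broth can't settle it. You could end up filing an NDM producer under KPC or porin loss.

Keep class B on the list until you have tested directly, by PCR or lateral flow for NDM, VIM and IMP. Comparing those results with your strips should show whether you are missing carriers.

If you have neither assay, or a carrier tests susceptible and might have a broken gene, check activity. Incubate 10 µg meropenem disks for four hours in broth suspensions with and without 5 mM EDTA, then overnight on a susceptible E. coli lawn. Provided that the EDTA-free test shows carbapenemase activity, a zone at least 5 mm larger with EDTA indicates class B, although a coexisting serine carbapenemase can mask the difference.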